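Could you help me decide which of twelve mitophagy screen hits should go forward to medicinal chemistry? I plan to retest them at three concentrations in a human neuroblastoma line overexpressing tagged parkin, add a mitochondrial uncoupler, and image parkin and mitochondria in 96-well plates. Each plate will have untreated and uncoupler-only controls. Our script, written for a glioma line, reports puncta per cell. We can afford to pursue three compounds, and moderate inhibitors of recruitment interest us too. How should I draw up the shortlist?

First make sure your score can see a moderate inhibitor in the new line. In SH-SY5Y neuroblastoma cells overexpressing tagged parkin, mean puncta count responds to depolarization yet can miss partial inhibition by kenpaullone. Punctum intensity and total area detect it. Expect the same risk with your hits and check for it, because your two controls could look excellent while an active compound gets discarded.

1. Before retesting, run at least three plates with unstimulated, fully stimulated and partly inhibited wells. Kenpaullone at 1–10 μM, with 10 μM CCCP for 2 hours, is a reasonable starting point for the last group.

2. Overlay the script's outlines on the images. Note whether parkin forms a few large puncta, and loosen any size limit that excludes them.

3. For every cell, calculate relative intensity as mean punctum fluorescence divided by mean fluorescence in the rest of its cytoplasm. Sum its punctum areas to get total area, and keep the count as well.

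4. Enter cells lacking puncta as zero area, leave their ratio undefined, and report how common they are in each well.

5. Compare the effect sizes of the three measures, especially between fully stimulated and partly inhibited wells. You can use the difference between group means divided by the pooled standard deviation of the wells. Keep a measure that resolves the partial response, favouring intensity and area if puncta are few and large. If none does, try revised segmentation or a longer stimulation before using up your compounds.

6. Retest the twelve hits, recording all three measures and comparing each concentration with the uncoupler-only wells on its own plate.

7. Examine the mitochondria for each apparent inhibitor. Flag any compound that changes their clustering, and review its images before crediting it with reduced recruitment.

Send forward the three compounds with the most convincing dose-dependent inhibition on the readout that passed your pilot, and reject none merely for an unchanged count.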